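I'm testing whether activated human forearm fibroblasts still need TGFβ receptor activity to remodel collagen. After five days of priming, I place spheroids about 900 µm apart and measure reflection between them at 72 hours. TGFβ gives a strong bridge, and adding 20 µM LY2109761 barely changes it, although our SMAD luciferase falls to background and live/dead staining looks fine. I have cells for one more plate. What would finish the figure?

Spend the plate on lower doses and inhibitor-only wells. At 20 µM, this compound can activate ERK and build bridges by itself, replacing the activity it blocks. Luciferase and live/dead staining cannot reveal that. Expect suppression nearer 2 µM, although that estimate comes from a single culture system.

1. Set up vehicle and 0.25, 0.74, 2.2, 6.7 and 20 µM, each with and without TGFβ. If space is tight, keep vehicle, 2, 5 and 20 µM. Merely halving your dose may not escape the rebound.
2. Hold DMSO constant at no more than 0.2%, and give the drug a 90-minute head start.
3. Image the same cell-free region at 72 hours. Compute inhibition as (T − D)/(T − C), with T for TGFβ, D for TGFβ plus drug and C for vehicle.
4. Check SMAD, survival and the ratio of phosphorylated to total ERK in parallel.

If bridges fade at low doses, return at 20 µM and also form with 20 µM alone, the result supports continued receptor dependence that your original dose masked.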